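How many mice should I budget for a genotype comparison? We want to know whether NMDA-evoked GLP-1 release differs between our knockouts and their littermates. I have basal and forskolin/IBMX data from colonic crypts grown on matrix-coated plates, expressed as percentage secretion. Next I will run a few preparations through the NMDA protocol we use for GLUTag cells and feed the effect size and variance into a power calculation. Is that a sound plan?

Put 1.2 mM MgCl₂ in your wash and stimulation buffers before collecting those estimates. NMDA protocols often omit magnesium to unblock the channel. GLUTag cells cope with that, but established crypts can lift off quickly even with calcium present, probably because their integrins need Mg²⁺.

This would corrupt both inputs to your calculation. Uneven loss during washing adds noise, while loss during stimulation inflates 100 × supernatant / (supernatant + lysate). Losing half the lysate nearly doubles a small percentage, so you could power the study on an artefact.

Magnesium can mask a real response, so try spare wells of both genotypes at 1.2, 0.6, 0.3 and 0.1 mM during stimulation, with full timing and handling. Count attached crypts in the same fields before and after, and measure LDH leakage, basal release and the forskolin/IBMX response. Adopt the lowest level that matches 1.2 mM. This check matters because the warning rests on one laboratory's unquantified observation, with no known safe threshold.

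Then estimate between-mouse variance in that buffer, spinning supernatants and confirming attachment each time.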